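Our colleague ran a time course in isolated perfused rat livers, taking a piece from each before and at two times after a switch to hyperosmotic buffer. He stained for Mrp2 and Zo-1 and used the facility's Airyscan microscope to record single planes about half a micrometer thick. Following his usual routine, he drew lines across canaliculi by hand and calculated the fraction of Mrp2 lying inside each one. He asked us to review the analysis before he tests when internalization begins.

Rescore the images as Mrp2 at the tight-junction peaks divided by Mrp2 in nearby cytoplasm, with the canalicular center excluded. The inside fraction can miss real retrieval and so make its onset look late. The probable cause, though it has not been tested directly, is that a thin plane cuts microvilli in one canaliculus and empty lumen in the next. A different detector does not remove that geometry, and neither does sampling the same liver repeatedly.

1. Resample to 0.1 µm pixels. Take profiles 8 µm long and 0.3 µm wide at right angles to straight, unbranched canaliculi, preferably automatically. Try some longer ones to see where Mrp2 levels off.
2. Judge eligibility from Zo-1 alone. Accept two peaks separated by 0.8–2.5 µm, adjusting for your canalicular widths. Their heights should agree within 15%, since a mismatch suggests tilt. The valley must lie below 20% of the smaller peak, and the tails must be flat. Only a few percent may pass.
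3. Order these by symmetry and valley depth, with equal weight, and take the top 20–30 from each image.
4. Place the measurement windows, which is the step that matters most. M spans 0.5 µm centered on each junction peak, N spans the adjacent 0.5 µm away from the lumen, and F spans 1 µm of deeper cytoplasm. Add the Mrp2 signal from both sides for each zone.
5. Compute M/(N + F), which decreases as Mrp2 is internalized. Average it for each liver and time, then compare with baseline using livers as the replicates.
6. Verify that the mean Zo-1 trace has two symmetric peaks and that the baselines agree. Report whole-profile variance alongside the ratio as a cross-check.

Validation of this approach is limited, so also image a sample with established retrieval on this instrument and make sure that its ratio drops.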